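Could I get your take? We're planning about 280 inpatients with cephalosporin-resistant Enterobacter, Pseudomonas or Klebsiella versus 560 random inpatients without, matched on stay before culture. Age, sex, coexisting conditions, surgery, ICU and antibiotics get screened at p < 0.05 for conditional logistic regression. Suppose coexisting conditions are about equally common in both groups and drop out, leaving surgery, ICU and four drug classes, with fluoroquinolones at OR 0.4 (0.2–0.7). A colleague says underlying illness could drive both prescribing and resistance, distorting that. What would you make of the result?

Your colleague's mechanism is reasonable, so the question is how strong it could be here. To turn no effect into an odds ratio of 0.4, underlying illness would need to be strongly tied both to being a case and to not receiving fluoroquinolones, roughly fourfold or more on each side. Yet coexisting conditions are about equally common in your two groups. Screening on p values can discard a real confounder, and crude balance can occasionally hide an association that emerges after adjustment, but hiding one that large is unlikely with 840 patients. You have also matched on time at risk and retained surgery and ICU stay, which capture some of the severity that diagnoses miss. If sicker patients got more fluoroquinolones as well as more resistant organisms, the bias would push the ratio upward, against your finding.

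The other thing I would consider is what your controls allow you to say. Random inpatients represent the population that produced the cases, which suits this question. Controls with susceptible isolates would tend to exaggerate antibiotic risks, because treatment removes people from that group. Your comparison does concern having a resistant organism isolated, so it cannot separate preventing resistance from suppressing these species altogether. That affects the wording more than the estimate, and suppression is plausible because fluoroquinolones escape beta-lactamases and can kill cephalosporin-resistant strains that remain susceptible to them.

I would take the result as a credible association: prior fluoroquinolone use goes with about 60% lower adjusted odds of isolating these resistant organisms, with an interval of roughly 30% to 80% lower. Omitting coexisting conditions is unlikely to explain it. Put them back in as a sensitivity analysis to answer your colleague, and expect the ratio to stay near 0.4. It remains observational and depends on local co-resistance, so it would not by itself justify wider fluoroquinolone prescribing.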